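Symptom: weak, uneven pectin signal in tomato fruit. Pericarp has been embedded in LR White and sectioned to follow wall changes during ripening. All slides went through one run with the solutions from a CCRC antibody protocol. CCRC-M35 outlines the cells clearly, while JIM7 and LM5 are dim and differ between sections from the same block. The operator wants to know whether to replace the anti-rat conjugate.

Check the buffer's salt before ordering anything. CCRC recipes often contain 500 mM NaCl, in which LM and JIM antibodies can bind unreliably. Since these are rat antibodies and the CCRC series is mouse, the fault imitates a dead anti-rat conjugate.

For JIM7 and LM5, do all washes and dilute the secondary in 10 mM potassium phosphate, pH 7.2, with 100 mM NaCl (5.84 g/L). Using it for blocking and primaries is a reasonable precaution. Leave CCRC-M35 at 500 mM on its own slides.

To confirm the cause, label replicate neighboring sections at both concentrations with identical lots, dilutions, times and exposure. Give each buffer a known positive tissue and a no-primary control, since background may rise with less salt. If specific labeling returns, redo the whole ripening series at 100 mM. If the positive tissue fails in both, examine the antibodies. If only the fruit stays dim at 100 mM, it has few accessible epitopes.

This advice comes from limited experience with Arabidopsis, so verify it in tomato.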